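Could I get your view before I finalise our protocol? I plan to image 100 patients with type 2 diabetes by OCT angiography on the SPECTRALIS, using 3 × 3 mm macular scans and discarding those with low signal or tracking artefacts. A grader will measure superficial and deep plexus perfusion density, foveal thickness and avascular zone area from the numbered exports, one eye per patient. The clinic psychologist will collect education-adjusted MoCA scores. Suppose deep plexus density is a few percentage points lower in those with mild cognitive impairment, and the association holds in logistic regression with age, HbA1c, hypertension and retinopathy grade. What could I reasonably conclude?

Let's ride along with a red cell in the deep plexus. While the patient waits and settles at the chin rest, we keep circulating through living retina, speeding up with each pulse and occasionally stalling. The scanner revisits our position within milliseconds and records us if we have moved. Its near-infrared beam barely disturbs us, so we are measured in essentially our usual state. If we crawl or stall, our capillary may go dark, but that is part of what reduced perfusion means.

Could we be flowing normally and still be missed? Patients with cognitive impairment may fixate less steadily, and weak signal lowers apparent density. That could matter for a difference of a few points, but eye tracking and discarding poor scans remove the worst of it. The remaining quality would have to differ systematically between groups, which we can readily check from the recorded scores.

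Now our trace reaches the grader, who might place a boundary or threshold differently from a colleague. To create the association, those choices would have to shift density by several points specifically in impaired patients. The exports are numbered, cognition is scored separately by the psychologist, and density is largely a software calculation. With the same settings throughout, grader judgement should add a little noise, which would tend to weaken the association rather than produce it.

So we could reasonably conclude that, among these patients with type 2 diabetes and gradable scans, lower deep plexus perfusion density is associated with MoCA-defined mild cognitive impairment after adjustment for age, HbA1c, hypertension and retinopathy grade. We would report the adjusted odds ratio per percentage point with its interval. That fits shared retinal and cerebral microvascular disease, although a cross-sectional study cannot establish causation, predict decline or validate a screening test. The protocol can go ahead on that basis.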